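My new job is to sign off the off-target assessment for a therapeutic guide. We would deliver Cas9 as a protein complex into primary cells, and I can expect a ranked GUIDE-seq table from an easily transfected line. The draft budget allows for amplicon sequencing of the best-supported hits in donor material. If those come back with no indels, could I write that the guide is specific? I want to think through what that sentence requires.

I couldn't write it on that evidence. A few clean sites don't clear the others, and even the full table may lack the ones that matter. In blood stem and progenitor cells given ribonucleoprotein, all the hits from a plasmid-transfected line can be quiet while sites known only from sequence similarity are edited.

So I need a second source of candidates. A genome-wide COSMID search, tolerating three mismatches across the 19 PAM-proximal bases, should give me dozens. I mustn't prune them by rank or because they look untouched in the line.

Then I need the right material, which is the cell type we will treat, edited as we will edit it, in replicate. Each donor also supplies a mock sample. The signals may be under 1%, so I'll sequence deeply and look for a repeatable rise above each site's background.

Even then, my sentence would say that this nuclease left no detectable indels at these sites, down to a stated limit. I'll send the budget back with both lists costed in full.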